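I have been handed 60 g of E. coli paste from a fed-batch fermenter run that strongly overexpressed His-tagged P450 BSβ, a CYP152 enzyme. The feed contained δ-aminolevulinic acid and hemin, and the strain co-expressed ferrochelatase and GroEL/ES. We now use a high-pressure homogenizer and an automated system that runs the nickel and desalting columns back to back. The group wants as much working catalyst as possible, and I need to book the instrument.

I'll book it for the day after lysis. Even with that feed, about half the enzyme may lack heme, and automated columns will collect it regardless. Much of it can still take up heme in the lysate. I'll clarify, measure total protein, add 0.02 mg hemin per mg, and incubate for 16 hours, preferably cold and dark. Then I'll centrifuge and run both columns. I expect roughly three-quarters occupancy and half again as much holoenzyme. Evidence across CYP152s is thin, so I'll check occupancy and total activity against an untreated portion.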